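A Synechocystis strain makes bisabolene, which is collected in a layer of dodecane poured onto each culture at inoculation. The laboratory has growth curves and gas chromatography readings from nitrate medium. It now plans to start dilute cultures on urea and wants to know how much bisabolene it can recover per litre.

Retest dodecane tolerance on urea, and if growth suffers, give the cells about 72 hours before adding the solvent.

The reason follows from how product accumulates. Each day's recovery per litre is roughly cell density × output per cell × fraction trapped, and the titer is the sum over all days. Immediate addition improves trapping during the first days, when density is low and there is probably little to catch. If the solvent slows growth, it also shrinks the later, larger terms, which can outweigh that gain. Nitrate data cannot exclude this, because tolerance can change with the medium.

Observed growth reflects both medium and solvent, so isolate the solvent's effect as growth with overlay ÷ growth without it. Obtain that ratio from triplicates given immediate, 72-hour or no overlay, on urea and on nitrate at equal nitrogen. A ratio near one for immediate addition gives no reason to wait.

Choose the schedule that maximizes (overlay concentration × remaining overlay volume + product previously sampled) ÷ culture volume. Support for waiting comes from one Cyanothece strain, so let your own flasks decide.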